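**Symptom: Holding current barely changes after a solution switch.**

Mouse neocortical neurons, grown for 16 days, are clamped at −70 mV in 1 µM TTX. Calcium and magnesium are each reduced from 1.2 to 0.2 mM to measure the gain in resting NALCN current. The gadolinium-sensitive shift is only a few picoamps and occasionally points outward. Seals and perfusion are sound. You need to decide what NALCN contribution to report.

**Possible cause:** Reducing divalents may recruit an opposing, voltage-dependent outward current that gadolinium also blocks. A tiny net shift therefore sets no limit on NALCN, and additional recordings at −70 mV will share the bias.

**Diagnosis:** This current is poorly established, so test your own cells. With leak subtraction disabled, record 50 ms steps spanning −100 to −50 mV in each solution, with and without 10 µM Gd³⁺. Subtract the low-minus-normal response in Gd³⁺ from the unblocked response to obtain D(V). Reversal far negative of NALCN's expected 0 mV indicates a mixture.

**Remedy:** Read D at −100 mV, where interference appears least, and multiply by the driving-force ratio, 70/100. Give both this figure and the net resting current. Accept the anchor only if D(V)/V flattens there; otherwise, extend the steps and mark it unresolved.

**Caution:** The true current may exceed this rough figure. The conversion treats NALCN as ohmic, but hyperpolarization can reduce its conductance in cell lines. Overestimation is also possible because Gd³⁺ is nonselective.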